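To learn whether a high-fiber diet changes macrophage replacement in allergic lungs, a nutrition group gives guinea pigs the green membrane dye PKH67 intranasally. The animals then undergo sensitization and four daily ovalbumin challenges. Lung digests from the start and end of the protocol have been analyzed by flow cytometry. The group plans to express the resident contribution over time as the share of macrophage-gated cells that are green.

A membrane dye marks whichever cell currently holds the membrane. During allergic inflammation, that can briefly include dendritic cells, even with monocytes and granulocytes negative. If D labeled dendritic cells enter a gate of N macrophages, L of them labeled, the apparent share becomes (L + D)/(N + D), exceeding L/N.

D may be negligible initially, finally and with saline. Therefore, harvest allergen-exposed animals on two challenge days and measure dendritic cell labeling separately, testing what is only an extrapolation from mice. Measure baseline L/N in both compartments, since interstitial macrophages may also label.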